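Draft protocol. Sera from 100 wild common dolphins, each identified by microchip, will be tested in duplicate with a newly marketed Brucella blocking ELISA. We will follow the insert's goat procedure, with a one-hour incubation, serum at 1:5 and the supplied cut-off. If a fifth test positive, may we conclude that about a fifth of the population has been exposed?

Comments. Counting an animal twice is a familiar survey hazard, but the microchips prevent it.

Less secure is the use of one species' decision rule for another. Where positivity means suppressed binding, unrelated material in the sample can pass for antibody. Your fifth could therefore include many unexposed dolphins.

The INgezim blocking kit gives about that rate at 1:5 in brucellosis-free dolphins, and several percent at 1:10, probably through nonspecific or cross-reactive blocking. It provisionally separates infected from uninfected animals at 1:20, and starts missing infections at 1:40. Your kit may behave differently, so establish its dilution before drawing any conclusion.

1. Obtain culture-confirmed dolphin sera, and dozens of negatives from managed dolphins with no wild contact, no compatible history and prior negative serology.
2. Run both panels in duplicate at 1:5, 1:10, 1:20 and 1:40.
3. Of the dilutions without false positives, select the one detecting the most confirmed animals.
4. Check it on independent sera if possible, then run the survey and report confidence intervals.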